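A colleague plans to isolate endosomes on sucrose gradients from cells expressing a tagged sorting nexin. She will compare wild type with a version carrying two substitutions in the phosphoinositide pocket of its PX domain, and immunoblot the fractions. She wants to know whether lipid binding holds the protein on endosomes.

A band missing from the endosome fraction looks the same whether the protein lost a lipid or a partner. In TKS5, one pocket double mutant loses both. R42A abolishes lipid-strip binding yet, with MT1-MMP overexpressed, keeps MT1-MMP association and most endosomal recruitment. R93A keeps most strip binding but loses association and recruitment. Her nexin may differ, so she should compare wild type, both singles and the double by gradient, lipid strip and partner co-immunoprecipitation. If a mutant binds lipid but leaves endosomes, she should pursue a partner.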